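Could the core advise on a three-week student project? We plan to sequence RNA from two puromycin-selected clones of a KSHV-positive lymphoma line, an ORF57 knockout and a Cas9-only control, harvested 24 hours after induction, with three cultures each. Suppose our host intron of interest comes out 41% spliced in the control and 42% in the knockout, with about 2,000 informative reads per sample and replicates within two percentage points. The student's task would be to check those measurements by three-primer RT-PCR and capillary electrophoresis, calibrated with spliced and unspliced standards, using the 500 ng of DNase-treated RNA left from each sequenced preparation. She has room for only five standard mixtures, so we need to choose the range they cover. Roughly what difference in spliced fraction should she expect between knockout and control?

Your sequencing puts the difference at one percentage point, so I would start by asking how much it could be hiding. With 2,000 informative reads at about 41% spliced, the sampling error is roughly 1.1 points per sample, assuming independent reads. That gives about 0.9 points for the difference between means of three, and your replicate agreement is consistent with this. A large difference is unlikely to be buried in counting noise.

The two clones could differ in more than ORF57, including their induction efficiency and their history under selection. Poor reactivation or an incomplete knockout could even conceal a real ORF57 effect. Those possibilities matter for the biological conclusion, but your student will measure the very same RNA preparations. Whatever happened in the cultures is already in both measurements, so it gives me no reason to predict a new gap.

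Could the assay create one? Genomic DNA would read as unspliced, but the RNA has been treated with DNase. Unequal amplification of the two products is what her standards will correct, and it should affect similar mixtures similarly. If your libraries were poly(A) selected, her total RNA might contain more unspliced precursor. That could shift the absolute fractions, but it would separate the clones only if that extra pool differed between them, and nothing stated shows that it does. It is a reason to leave some room around 41%, without spending her few standards on the extremes.

She should expect essentially no difference, about one percentage point and probably within three points of zero. I am fairly confident of that, and somewhat less sure that both absolute values will stay near 41%. Make the five standards 20%, 30%, 40%, 50% and 60% spliced.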